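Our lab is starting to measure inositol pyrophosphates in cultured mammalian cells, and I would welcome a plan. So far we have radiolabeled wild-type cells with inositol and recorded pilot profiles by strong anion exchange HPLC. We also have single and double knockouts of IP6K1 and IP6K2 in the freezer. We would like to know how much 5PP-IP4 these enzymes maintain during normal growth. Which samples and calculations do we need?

Thaw the double knockout, since either single knockout retains IP6K activity, and establish that IP6K3, IP7 and IP8 are below detection. You need this control because reading the entire wild-type peak as 5PP-IP4 also counts an apparent co-eluting species.

Grow both genotypes side by side with [³H]inositol for about five days in inositol-free medium containing dialyzed serum. Extract with cold 1 M perchloric acid and keep the lipids for counting.

Take the greatest care over fraction collection. A small peak of I(2,3,4,5,6)P5, inseparable from I(1,2,4,5,6)P5, emerges before 5PP-IP4. Expect IP6K loss to enlarge it while shrinking the 5PP-IP4 peak substantially, though not to baseline. Unless you collect and integrate them separately, those changes offset each other. Recombinant IP6K1 supplies both markers: labeled IP6 with ADP gives the earlier compound, and labeled I(1,3,4,5,6)P5 with an ATP-regenerating system gives 5PP-IP4.

For the later peak, calculate the following in three or more experiments:

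IP6K-dependent share = 1 − (knockout peak/knockout lipids)/(wild-type peak/wild-type lipids).

This treats the leftover material, which remains unidentified, as constant. Support is limited to one cell line and separation method, and pyrophosphate-poor cells may show a smaller decline.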